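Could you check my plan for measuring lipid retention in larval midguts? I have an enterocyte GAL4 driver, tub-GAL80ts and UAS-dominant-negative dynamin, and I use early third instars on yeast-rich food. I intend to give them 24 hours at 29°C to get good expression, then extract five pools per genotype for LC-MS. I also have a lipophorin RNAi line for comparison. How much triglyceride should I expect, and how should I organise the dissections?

Cut the induction to about 6 hours. Dynamin inhibition loads the gut with droplets within 3 to 6 hours, but they are strongly depleted by 24, so your schedule could give unchanged or lowered triglyceride. Export appears to fail first, and uptake may fail later, although that explanation is untested.

1. Check the window in your own animals. The timings rest on qualitative imaging of second instars, and your stage and food may alter them. Stain with Nile red at 0, 3, 6, 9, 12 and 24 hours after the shift, including driver-only larvae warmed in the same way.
2. Pick the first time at which loading resembles your lipophorin knockdown. If you cannot run the pilot, stay with 6 hours.
3. Keep larvae at 18°C until just short of the stage you want, then transfer them to food already at 29°C. Space the transfers to match your dissection speed so that all pools have equal induction.
4. Expect triglyceride to exceed the control level, but the size of the rise is unknown and images cannot supply it. Measure total triglyceride in spare guts to set the amount of internal standard. Normalise the LC-MS values to polar lipid.
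5. Stain siblings from each harvest to verify retention. If you can get antibodies, look for lipid transfer particle accumulating at enterocyte boundaries, with lipophorin distribution unchanged. Should droplets be scarce, sample earlier before you extend the shift or decide that induction failed.
6. Allow the lipophorin RNAi its usual longer induction, since that block gives sustained retention. Those guts will have been accumulating lipid for much longer, so compare the proportions of lipid species between the two blocks as well as the totals.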